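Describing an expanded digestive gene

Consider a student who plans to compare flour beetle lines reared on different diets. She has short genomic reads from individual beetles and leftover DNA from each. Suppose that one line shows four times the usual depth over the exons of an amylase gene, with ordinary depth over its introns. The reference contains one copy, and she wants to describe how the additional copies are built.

Examine the introns with long reads before deciding that the copies lack them. Exon-only excess suggests retrocopies, which are made from spliced RNA, but complete duplicates can give the same short-read profile. The evidence for this comes from fish, and it is a reason to check the beetles.

Use DNA from the individuals already sequenced, in case beetles differ in the copies they carry. Include the unexpanded line to account for duplicates that both lines share. Scale each sample's depth to its genome-wide mean.

Two alignments are needed. A genomic aligner such as NGM-LR shows coverage along the gene, but at standard settings it can overlook a true retrocopy. A splice-aware pass with GMAP can recover that copy. Expect GMAP to leave most ordinary genomic reads unmapped, and read the two alignments side by side.

Excess that continues through the introns indicates intron-containing copies. Excess restricted to exons that join directly indicates retrocopies. Intron excess and direct joins together indicate both. Until one of these patterns is clear, the student should write only that the amylase exons are amplified.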